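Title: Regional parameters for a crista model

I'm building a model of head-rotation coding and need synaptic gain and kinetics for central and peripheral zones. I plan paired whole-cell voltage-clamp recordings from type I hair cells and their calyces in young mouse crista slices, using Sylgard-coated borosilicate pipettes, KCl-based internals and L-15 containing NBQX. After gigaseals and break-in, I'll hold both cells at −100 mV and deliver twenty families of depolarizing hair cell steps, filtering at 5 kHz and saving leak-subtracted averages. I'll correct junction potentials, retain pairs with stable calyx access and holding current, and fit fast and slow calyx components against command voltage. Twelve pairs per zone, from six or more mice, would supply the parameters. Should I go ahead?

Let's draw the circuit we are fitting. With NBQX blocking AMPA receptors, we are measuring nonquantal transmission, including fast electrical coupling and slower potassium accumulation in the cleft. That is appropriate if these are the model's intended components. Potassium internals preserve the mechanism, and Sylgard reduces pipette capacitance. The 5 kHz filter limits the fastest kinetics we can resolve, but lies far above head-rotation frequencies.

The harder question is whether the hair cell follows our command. That requires it to stay sealed to the pipette, yet after break-in we check only the calyx. If we redraw the circuit with that seal broken, we have an open potassium-filled electrode beside a potassium-sensitive membrane. Positive-going commands would favor potassium release, so we could see a fast electrical jump and a slow inward current without any synapse working. NBQX would block neither, and calyx access could stay stable.

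Would we notice? An open 10 megohm tip draws about 10 nA at −100 mV, but that current is linear, so leak subtraction would erase the warning. We risk fitting applied potassium as synaptic gain and kinetics.

We should save unsubtracted sweeps and validate the hair cell in every family before averaging. We require a stable holding current, membrane capacity transients during ±10 mV steps, and nonlinear activation with tail currents. Families that fail are excluded, and only verified pairs count toward our twelve per zone.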